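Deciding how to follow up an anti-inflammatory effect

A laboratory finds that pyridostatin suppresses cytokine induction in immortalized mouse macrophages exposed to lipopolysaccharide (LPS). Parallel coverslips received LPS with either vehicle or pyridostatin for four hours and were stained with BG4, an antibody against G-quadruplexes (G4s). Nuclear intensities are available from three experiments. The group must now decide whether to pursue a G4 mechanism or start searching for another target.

A quick reading of these coverslips could send the group after another target for no good reason. LPS added with or before pyridostatin can erase the rise in BG4 signal while cytokines remain strongly suppressed. Because every coverslip received LPS, equal intensities would not distinguish an inactive ligand from an active one.

The decision requires a stain of unstimulated cells.

1. Treat the same line with pyridostatin or vehicle, omitting LPS and keeping the dose and duration of the cytokine assay.
2. Measure BG4 intensity in each nucleus and average it for each condition.
3. Calculate R = pyridostatin mean / vehicle mean separately for three independent experiments.

If R is consistently above one, the result supports stabilization at that dose, and a G4 mechanism remains worth pursuing even if the original coverslips show no difference. Further work must establish whether G4s cause the cytokine effect.

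The interference is unexplained, and the evidence for it is limited to one macrophage line. Staining both LPS conditions alongside the unstimulated pair reveals whether it occurs in a given culture.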